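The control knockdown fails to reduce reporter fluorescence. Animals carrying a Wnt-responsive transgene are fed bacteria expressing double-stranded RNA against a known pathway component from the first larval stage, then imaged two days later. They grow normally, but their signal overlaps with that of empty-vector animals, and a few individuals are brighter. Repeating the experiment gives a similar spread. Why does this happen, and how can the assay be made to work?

Most likely the knockdown is too weak in the cells you image. Normal growth and overlapping signals fit that, and a few bright animals may just reflect transgene variability. Grow fresh HT115 cultures with ampicillin, seed recently poured plates containing 1 mM IPTG and 25 µg/ml carbenicillin, and induce overnight at room temperature. Start feeding with L4 mothers and score their progeny, diluting with empty-vector bacteria if embryos die. An rrf-3 background helps in resistant tissues, although neurons usually need more, such as neuronal SID-1 expression.

The next possibility is that the gene is a poor control. Wnt ligands and receptors are often redundant, tissues use different beta-catenins, and losing an inhibitor such as pry-1 raises signaling. Knocking down lit-1, mom-4 or wrm-1 increases nuclear POP-1/TCF, which need not dim a synthetic reporter. Losing lit-1 can even brighten POPTOP in the L4 somatic gonad, though it can dim it in embryos, so check the direction in your tissue with a lit-1 mutant. Use sys-1 for the somatic gonad or bar-1 for vulval precursor cells, with pop-1 alongside.

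Finally, the readout may hide a real decrease. GFP and mCherry made before RNAi takes hold can persist, while gut autofluorescence and Wnt-independent expression can swamp the responsive cells. Measure background-subtracted intensity in one defined tissue at fixed, unsaturated settings, using 20 to 30 animals per condition on each of three days. Match them by vulval morphology, since a few hours of development can change the signal.

To separate these in one experiment, feed empty vector, your sequence-checked clone, pop-1, the appropriate beta-catenin and RNAi against the fluorophore on the same plate batch. If fluorophore RNAi fails, the problem is delivery or protein persistence, so start earlier or sensitize the strain. If pop-1 or the beta-catenin works and your clone does not, change controls. If only fluorophore RNAi works, question whether that signal depends on Wnt, and compare a reporter with mutated TCF sites.

Should feeding remain unreliable, cross the reporter into a pathway mutant or use a degron, and confirm the effect with a cell fate readout.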